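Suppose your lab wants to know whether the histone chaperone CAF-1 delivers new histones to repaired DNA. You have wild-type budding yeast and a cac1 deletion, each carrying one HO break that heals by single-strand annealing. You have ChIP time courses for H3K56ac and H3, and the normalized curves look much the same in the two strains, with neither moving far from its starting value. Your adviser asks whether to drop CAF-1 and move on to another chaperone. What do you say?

Repeat both strains with and without 25 mM nicotinamide before you rule anything out. To see a mutant lose a signal, you first need that signal in the wild type, and you don't have it. Sirtuins appear to wipe K56 acetylation off freshly deposited histones before it can accumulate. A strain that delivers plenty and a strain that delivers none can therefore look alike. Nicotinamide inhibits those enzymes and gives the mark a chance to show.

Some of you will object that the checkpoint turns down Hst3. It can, but after one repairable break you should still expect a flat ratio.

So you have four flasks. Get the drug into two before reassembly starts, and keep it there. Measure cutting and repair in all four, and crowd your samples around the time each makes product. Even with inhibitor the signal comes and goes, so a mutant that merely repairs late could look defective. Follow Rad53 phosphorylation too, to learn whether the drug disturbs the checkpoint.

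Next, precipitate H3K56ac and H3 from the same chromatin. Read out a position about 0.6 kb from the break and an uncut control. Divide H3K56ac IP over input by H3 IP over input, and compare that with its value before cutting. Keep the loci on separate graphs, because nicotinamide acts throughout the nucleus.

Look at the wild type first. You want a transient, drug-dependent bump that the control locus lacks. If it is missing, check inhibition on a bulk H3K56ac blot, check the antibody against an rtt109 deletion, and think about background from transcription. Only with that bump in hand can you ask whether deleting CAC1 shrinks it. For overall assembly, compare how total H3 drops and recovers.

Finally, this picture has been tested only narrowly, and fast deacetylation is an inference. Establish the bump's size and timing in your own background before you answer your adviser.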